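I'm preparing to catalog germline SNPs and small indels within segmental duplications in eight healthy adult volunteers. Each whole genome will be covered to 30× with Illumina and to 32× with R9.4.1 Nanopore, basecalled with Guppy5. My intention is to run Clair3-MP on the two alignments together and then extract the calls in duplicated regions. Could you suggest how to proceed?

Your Nanopore depth matches your Illumina depth, and that settles the choice. Joint calling loses overall to Illumina-only Clair3 when adequate short reads are paired with only about 10× of R9.4.1 data. With roughly 30× of each, it wins overall, and both SNPs and indels improve in duplicated regions.

Labs' results do differ, so during setup, score each variant type in the duplications of a held-out truth sample at your coverage, comparing joint against single-platform calls. Go ahead with Clair3-MP for all eight volunteers.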